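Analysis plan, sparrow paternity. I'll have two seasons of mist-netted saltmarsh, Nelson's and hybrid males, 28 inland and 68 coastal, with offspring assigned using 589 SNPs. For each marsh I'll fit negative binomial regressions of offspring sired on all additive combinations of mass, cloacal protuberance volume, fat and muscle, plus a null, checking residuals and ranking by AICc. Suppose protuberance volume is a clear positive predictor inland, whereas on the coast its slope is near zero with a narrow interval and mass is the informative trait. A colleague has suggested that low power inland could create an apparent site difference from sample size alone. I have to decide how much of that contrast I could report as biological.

I first ask what I'd see if both marshes had the same biology and differed only in sample size. The inland slopes would have standard errors roughly 1.6 times larger, other things being equal, so a shared effect would tend to appear on the coast and be missed inland. For protuberance volume, the pattern is the reverse. The small sample detects it, while the large sample puts it close to zero with a narrow interval. An inland estimate selected from 16 models may be somewhat inflated, but low power cannot explain the precise coastal null.

Mass is different. It appears in the larger sample and drops out of the smaller, which is just what limited power could produce. Unless the inland interval excludes the coastal slope, I can't say that mass matters less inland.

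Then I ask what the measurements respond to. Protuberance volume reflects sperm storage but also capture date. To create the contrast, date would have to track both volume and assigned offspring strongly inland but not on the coast, and nothing here suggests that. Mass also reflects ancestry, since saltmarsh sparrows are generally heavier than Nelson's. If ancestry predicts siring success, mass could stand in for it. That is plausible, and the SNPs let me check it with a hybrid index, but it would change the explanation of the coastal association without making it a sample-size artefact.

I would report the protuberance contrast as a biological difference between these two marshes: volume predicts siring success inland and has little or no association on the coast. I'd quantify it with a site-by-volume interaction in a pooled model, including ancestry and capture date as checks. I'd report mass as a coastal predictor whose inland role remains unresolved unless its own interaction supports a difference. With one marsh of each kind, stronger sperm competition inland remains a proposed explanation.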